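An isolated lymphatic vessel beats more slowly when sorbitol replaces some of the glucose in its bath, even at unchanged osmolarity. The supposedly inert filler, possibly by being metabolised, depresses the control itself.

Similarly, a highly reduced form of vitamin B12 held by the protein CarH decays faster in Tris buffer than in phosphate, possibly by reacting with Tris. In both cases, a plentiful supporting ingredient contributes to what looks like the specimen's own behaviour.

Worked case.

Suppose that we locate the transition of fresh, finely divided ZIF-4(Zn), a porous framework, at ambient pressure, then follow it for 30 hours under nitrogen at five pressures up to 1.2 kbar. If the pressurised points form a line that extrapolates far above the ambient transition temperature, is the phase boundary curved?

Here too, something abundant is trusted merely to set a condition, though its excess can magnify slight interactions. Like sorbitol, nitrogen has a second effect: it enters the pores. The apparent bend would join two different materials.

Unlike a bath solution, it cannot simply be exchanged on the assumption that the sample will recover. Within hours, far below published collapse thresholds, it lastingly raises ZIF-4's transition by tens of kelvin, probably through retained gas, and deactivates much of the powder, partly as a dense polymorph. Remeasure the recovered powder's ambient transition and phase fractions before pairing data or normalising heats. Fit dT/dp to pressurised points only, since some gas probably escapes on venting.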